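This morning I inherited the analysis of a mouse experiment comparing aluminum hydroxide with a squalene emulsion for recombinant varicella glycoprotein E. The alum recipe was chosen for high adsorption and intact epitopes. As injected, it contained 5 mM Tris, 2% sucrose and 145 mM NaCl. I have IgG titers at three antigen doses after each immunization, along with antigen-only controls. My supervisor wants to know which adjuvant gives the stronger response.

Titers like these reflect both the adjuvant and the buffer it was mixed in. When an adsorption screen selects a nearly salt-free buffer, alum can underperform despite excellent binding, which flatters its rival. Here the injected mixture contained 145 mM NaCl, so its ionic strength was already near physiological and that concern does not apply. I will analyze the experiment as it stands. I will check alum against antigen alone, compare log titers between adjuvants across doses after each immunization, and report geometric mean ratios with confidence intervals.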